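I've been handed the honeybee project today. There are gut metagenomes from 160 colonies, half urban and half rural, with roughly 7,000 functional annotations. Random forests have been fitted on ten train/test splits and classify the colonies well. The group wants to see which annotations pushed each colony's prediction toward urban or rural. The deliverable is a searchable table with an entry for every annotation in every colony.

I'll compute SHAP values for each colony, using held-out predictions wherever available, since I need signed, individual contributions. Would averaged Gini importance be safer? That matters when rankings are cut at a knee and intersected across splits, where one miss removes a feature and SHAP may leave nothing. Even there the evidence is mixed, and I'd compare selection frequencies on matching splits. But this table keeps every annotation, so nothing can drop out. I'll proceed normally, verifying that each model's baseline plus contributions equals its prediction.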